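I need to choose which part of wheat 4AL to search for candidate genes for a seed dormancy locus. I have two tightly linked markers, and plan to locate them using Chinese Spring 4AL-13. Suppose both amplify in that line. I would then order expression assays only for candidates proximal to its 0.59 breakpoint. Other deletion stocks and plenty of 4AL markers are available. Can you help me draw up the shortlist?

Secure the location before choosing genes. Line 4AL-13 keeps sequence from near the tip of the arm, so those bands could send your whole search to the wrong region. Two linked markers offer little reassurance, as both could lie in the retained piece.

Begin by running them in 4AL-13 and an independent line broken clearly more distally, with euploid, nulli-4A and arm-specific controls. Repeatable presence in the first and absence from the second makes the proximal call unsafe, though it won't tell you whether a line is rearranged or misordered.

To assign the interval, score the remaining stocks and your other markers too. Let the patterns set the breakpoint order, since several published distal positions are out of sequence. If 4AL-13 and every less deleted line retain both markers, go ahead with proximal candidates. Otherwise, place the pair from the other lines, compare with a genetic map, and build your shortlist around that interval.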